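A short DNA repeat, cloned alone beside a reporter gene, can barely respond to a mutant of the cancer protein EWS/FLI. Inside its natural promoter, the repeat's usual home, the same mutant can look fully active, possibly because nearby factors help it.

Likewise, removing a protein's membrane anchor for a yeast two-hybrid binding test can erase a real interaction, perhaps because the anchor region positions the partners. In both cases, material that seems dispensable supports the activity.

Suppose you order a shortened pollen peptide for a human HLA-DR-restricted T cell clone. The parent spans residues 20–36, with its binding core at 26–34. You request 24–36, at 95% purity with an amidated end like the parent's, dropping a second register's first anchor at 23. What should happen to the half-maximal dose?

Your order keeps the recognised element and discards its surroundings. Such pieces tend to underperform when their neighbours supply contacts or hold them in position. Here the core corresponds to the repeat, and residues 22 and 23 to the surrounding promoter. We suspect that you will need more peptide, and could mistake your clone for an insensitive one.

In mouse assays, the third and fourth residues before the core, P-3 and P-4, can contribute severalfold to potency, probably by stabilising MHC binding. Glycines only partly replace them, and cutting them can cost more than a competing register does. The evidence is narrow, so HLA-DR needs checking. Order native 22–36 as your default, despite the overlap. Titrate it beside the parent and 24–36, and adopt the shortest only if both half-maximal dose and maximal response hold up in repeated runs.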